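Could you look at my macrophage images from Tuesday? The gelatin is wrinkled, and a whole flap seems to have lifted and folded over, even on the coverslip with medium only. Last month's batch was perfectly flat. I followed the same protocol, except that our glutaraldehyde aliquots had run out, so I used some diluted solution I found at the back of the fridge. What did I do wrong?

The old glutaraldehyde is the likely culprit. I can't see the images here, but wrinkling and lifting without cells indicate a poorly crosslinked or poorly anchored film. Dilute glutaraldehyde deteriorates in storage, and that bottle's strength is unknown, so the gelatin probably softened and floated free at 37°C.

Get fresh EM-grade stock and dilute it just before use, typically to 0.5% in PBS for 15 minutes, working in the hood. Wash, then quench as usual, for example with fresh 5 mg/ml sodium borohydride for 3 minutes. Freeze the remaining concentrate in single-use aliquots at minus 20°C.

Before committing more macrophages, leave two newly coated coverslips in medium at 37°C overnight. If they stay flat, you're back in business. If they lift, look next at adhesion to the glass: acid-wash it and use fresh polylysine, around 50 µg/ml for 20 minutes. Also drain off excess gelatin, since thick films peel more readily, and keep washes gentle. Borohydride bubbles can lift an edge, so note whether peeling starts at that step.

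I wouldn't quantify Tuesday's set, even in the flat areas, because weaker crosslinking changes how easily the gelatin is degraded. Discard any unused coverslips from that batch too.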